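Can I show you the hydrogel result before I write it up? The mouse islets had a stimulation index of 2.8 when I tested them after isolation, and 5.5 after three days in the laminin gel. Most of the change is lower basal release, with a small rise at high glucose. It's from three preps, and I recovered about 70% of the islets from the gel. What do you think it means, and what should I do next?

My best bet is that much of this is recovery from isolation. Fresh islets often leak insulin, and basal release falls after a few days in ordinary culture too. Laminin may be helping, but this comparison can't separate it from time. Selection could also contribute, if the missing 30% were the damaged, leaky islets.

I'd split each of three or four new preps, test some fresh, and compare these groups on day three:

- Free-floating islets show what recovery alone does. This is the essential control.
- Islets in gel without laminin, if your formulation allows it, separate physical support from laminin itself.
- Islets in laminin gel show any added benefit.

Put the free-floating islets through the same retrieval treatment, and count every group in and out. Run at least triplicates of ten size-matched islets, and report basal release, stimulated release and insulin content per DNA alongside the index, since small basal changes swing a ratio considerably. Treat each prep as one replicate.

If free-floating islets also reach about 5.5, recovery explains it, and I'd try seven days, when matrix support may matter more. If laminin wins with similar retrieval, you have a good case.

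If you must write now, say that the index rose after three days in gel, mainly through lower basal release, and state the 70% retrieval and lack of a time-matched control.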